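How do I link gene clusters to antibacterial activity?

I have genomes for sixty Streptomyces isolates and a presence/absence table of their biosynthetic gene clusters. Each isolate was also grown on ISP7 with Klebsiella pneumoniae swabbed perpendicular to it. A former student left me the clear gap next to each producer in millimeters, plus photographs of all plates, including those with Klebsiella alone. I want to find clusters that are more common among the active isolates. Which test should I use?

Most people would code every gap above zero as active and run Fisher's exact test for each cluster. The weak point is that coding. Klebsiella sometimes grows right up to a producer while failing farther away, so your inactive group could contain active isolates and obscure a real association.

Rebuild the labels from the photographs first. Check that the Klebsiella-only streaks are uniform, then follow every test streak to its tip. Mark any segment that is empty or thinner than control variation allows. Its length is its far boundary minus its near boundary, both measured from the producer. Keep separate totals for complete and partial inhibition.

Code an isolate as inactive only if it leaves the full streak looking like the control. Treat distant inhibition as provisionally active and confirm it with fresh, evenly swabbed inoculum applied in the opposite direction. A zero with a cropped photograph stays unknown until repeated. Nobody knows how common this pattern is generally, so inspect every zero.

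Then run your association tests, correcting for multiple comparisons and accounting for relatedness among isolates.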